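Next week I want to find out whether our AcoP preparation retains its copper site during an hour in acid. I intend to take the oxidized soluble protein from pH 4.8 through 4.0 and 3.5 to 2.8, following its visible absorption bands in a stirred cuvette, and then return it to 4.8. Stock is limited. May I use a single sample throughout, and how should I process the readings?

A single sample is fine. Reuse needs special thought when AcoP is on an electrode, because its direct wave on graphite is mostly lost at pH 3.5 or lower even though the protein tolerates that acidity in solution. You are measuring light absorbed by dissolved protein, so your signal does not depend on electron exchange with a surface. Soluble AcoP keeps its copper site down to pH 2.8, and an ordinary titration will show whether your preparation does too.

1. Using buffer alone, work out how much acid each step needs and how much base the return needs. Record blanks as you go.
2. Clarify the protein by centrifugation and load a known volume, concentrated enough for the copper bands to stand well above the noise. Hold the temperature constant.
3. Record a spectrum from 250 to 800 nm at pH 4.8.
4. Add acid in small portions with gentle stirring. Confirm the pH at each stop, wait until successive spectra agree, and save one.
5. At pH 2.8, take a spectrum every ten minutes for your hour.
6. Add base slowly to return to pH 4.8, and take a final spectrum.
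7. Subtract the blanks and correct for dilution: corrected absorbance equals measured absorbance multiplied by current volume and divided by starting volume.
8. Plot the positions, heights and height ratio of the visible bands against pH and time. Inspect the baseline as well, since scattering from any cloudiness raises apparent absorbance.

Steady band positions and corrected heights indicate a preserved oxidized copper site. The closing spectrum tells you whether any small changes along the way were reversible.

Go ahead with one cuvette. If the bands persist through the hour, conclude that your preparation retains its copper site in solution at pH 2.8.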